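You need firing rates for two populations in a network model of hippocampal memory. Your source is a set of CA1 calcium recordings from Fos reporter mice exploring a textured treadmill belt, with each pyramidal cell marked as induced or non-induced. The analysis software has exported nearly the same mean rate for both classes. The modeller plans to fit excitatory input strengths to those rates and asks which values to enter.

Entering the exported values would probably make the induced population too quiet relative to the other, and the fitted inputs would inherit that error.

**Cause.** Fos-induced CA1 pyramidal cells yield less calcium signal per spike in slices, while resembling their neighbours in kinetics and intrinsic electrical properties. Software with common settings reads less signal as fewer spikes. Your matching rates thus point to extra firing, or differently patterned firing, in induced cells.

**Remedy.** Patch and image adjacent cells of both classes, expressing the indicator as you did in vivo. Evoke counted single spikes and bursts in current clamp. Divide the induced cells' integrated ΔF/F per spike by the non-induced value to obtain g. Provided the signal grows roughly linearly with spike count, divide your induced-to-non-induced ratio of integrated ΔF/F per second by g. Fit the model to this firing ratio, repeating the fit across its between-animal uncertainty.

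**If you cannot calibrate.** Try ratios from one upward and flag any conclusions that change. Do not borrow a factor, because support comes only from limited slice work in one reporter line.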